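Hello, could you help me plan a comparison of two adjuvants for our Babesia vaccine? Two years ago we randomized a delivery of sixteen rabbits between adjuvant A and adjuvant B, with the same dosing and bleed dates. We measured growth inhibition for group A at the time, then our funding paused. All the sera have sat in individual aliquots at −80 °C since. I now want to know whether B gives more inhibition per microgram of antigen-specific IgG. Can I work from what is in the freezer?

Most people would thaw both sets and assay them side by side, and that is the right plan here. Stored comparators mislead when they come from a separate immunization, because antibody potency can shift between cohorts given the same vaccine. Your rabbits were randomized from one delivery and dosed and bled together, so you already have a concurrent comparison and need no new animals.

Purify IgG from every rabbit, and quantify specific IgG in one session against the same tag-free antigen, calibrated with affinity-purified antibody. Titrate each sample, spreading A and B evenly across plates. Multiply the total IgG in each well by that rabbit's specific-to-total ratio, then fit a four-parameter logistic curve against log concentration to find the 50% point, or EC50. Record a lower bound for any sample that never approaches 50% inhibition.

Report the B-to-A ratio of geometric mean EC50s with its confidence interval. A ratio below one favors B. Use the new measurements for both groups, and compare A with its earlier results to check for drift or storage damage.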